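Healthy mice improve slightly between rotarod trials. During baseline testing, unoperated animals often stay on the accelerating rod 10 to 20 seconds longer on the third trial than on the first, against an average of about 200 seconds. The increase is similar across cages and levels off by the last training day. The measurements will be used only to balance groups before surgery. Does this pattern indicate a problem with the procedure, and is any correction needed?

Nothing is wrong, and no correction is needed. A gain of 10 to 20 seconds on an average of about 200 is only 5 to 10%, and is ordinary motor learning as the mice get used to the rod and adjust their stepping. The similar increase across cages and the plateau by the last training day are just what you want from baseline training.

For balancing, use each mouse's mean of the three trials on the last training day. Earlier days partly reflect how quickly an animal learns, and a single best trial is noisier than the mean. Because every mouse goes through the same sequence, a small remaining trial effect will not bias the allocation. Rank the animals by that score, within sex if you use both, divide them into blocks the size of the number of groups, and randomise within each block. Then check that body weights are comparable, since heavier mice tend to fall sooner, and that the groups are spread across cages.

Keep the acceleration, rest interval and time of day the same for all animals, and apply one rule for mice that cling and ride around with the rod, such as ending the trial at the first full passive rotation. With that in place, you can allocate the groups and go ahead with surgery.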